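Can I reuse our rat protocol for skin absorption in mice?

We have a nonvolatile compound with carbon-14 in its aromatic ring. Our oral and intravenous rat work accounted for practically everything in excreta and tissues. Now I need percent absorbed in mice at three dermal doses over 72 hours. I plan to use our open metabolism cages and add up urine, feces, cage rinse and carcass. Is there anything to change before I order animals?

Yes, collect the expired air. Label that leaves as ¹⁴CO₂ was absorbed and metabolized, yet your sum would leave it out.

Rats can exhale almost none of a ring label that mice convert appreciably to CO₂. Low volatility is no protection, since it describes only the parent compound. Even oral mouse data would set no ceiling. At a low dermal dose, breath can carry roughly a quarter of the absorbed label. That figure rests on thin, variable evidence from one compound, so measure your own.

1. Collect air at every dose, especially the lowest.
2. Keep each mouse alone in a sealed, flow-through glass chamber that separates urine from feces. Cover the dose site against grooming.
3. Pull the outgoing air through two isopropanol traps for volatile organics, then two 1 N sodium hydroxide traps for CO₂, all on ice.
4. Replace them at 4, 8, 12, 24, 48 and 72 hours. Count each separately, and replace them more often if label breaks through to the second of a pair.
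5. Calculate absorbed dose as urine + cage rinse + feces + gut contents + tissues + remaining carcass + CO₂ + exhaled volatiles. List washed dose-site skin separately as potentially absorbable.
6. Add that skin, the washes and the cover to get total recovery, aiming for 90–110%. Compare any shortfall with the absorbed amount too, because washed-off dose can make recovery look good while much of the absorbed label is missing.
7. Run a dosed chamber without a mouse to detect evaporation, confirm CO₂ by precipitating barium carbonate, and compare the trapped percentage with your radiochemical impurity level.

You can return to open cages once a full 72-hour pilot with the same species, route and dosing conditions shows negligible exhalation.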